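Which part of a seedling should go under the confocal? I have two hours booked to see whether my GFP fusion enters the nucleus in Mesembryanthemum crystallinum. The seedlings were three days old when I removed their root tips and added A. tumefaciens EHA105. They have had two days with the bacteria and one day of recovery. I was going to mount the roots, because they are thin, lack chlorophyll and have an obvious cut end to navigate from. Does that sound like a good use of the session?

Mount the cotyledons, and use an uninfected pair to judge autofluorescence. You could spend both hours searching roots and find nothing. Although tip removal raises the transformation rate, EHA105 expression in young ice plants appears mostly in cotyledons, far from the cut, and roots show no detectable GUS staining. Switching to a microscope does not change which cells received the construct. Scan several seedlings, because expressing cells may be sparse. The organ pattern rests on limited staining evidence, so check it in a parallel batch with intron-containing GUS, ideally under your promoter.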